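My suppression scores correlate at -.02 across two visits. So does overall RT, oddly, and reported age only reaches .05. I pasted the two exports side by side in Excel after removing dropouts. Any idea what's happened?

Your rows are almost certainly misaligned, so you are correlating different people. Age should correlate at nearly 1 across visits. The exports were probably in different orders, or removing dropouts shifted one against the other.

To confirm, compare the two ID columns with something like =A2=M2, filled down. Then rebuild the file:

1. Return to the untouched exports, since sorting a column on its own may have scrambled your working copy.
2. Clean the IDs for stray spaces, capitalisation and lost leading zeros. Resolve duplicates from restarted sessions, leaving one row per person per visit.
3. Join by ID, using XLOOKUP or an inner join in Power Query or R. Inspect unmatched IDs, because some apparent dropouts may be typos.
4. Check that each person's age changes only as much as the interval allows, then rerun the correlations.

If the IDs match but ages still disagree, check whether the software assigned fresh numbers at each visit. In that case, link people through recruitment IDs or your booking log and timestamps.

Once the match is right, overall RT should correlate strongly. Suppression may still correlate weakly, because difference scores are often unreliable, so calculate its split-half reliability within each visit before interpreting that result.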